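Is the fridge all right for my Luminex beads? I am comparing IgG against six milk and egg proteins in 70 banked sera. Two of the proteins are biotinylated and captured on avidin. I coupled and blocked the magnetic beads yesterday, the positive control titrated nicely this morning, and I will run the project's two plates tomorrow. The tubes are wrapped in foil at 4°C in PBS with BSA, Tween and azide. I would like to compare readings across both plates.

Each reading arises when serum antibody binds protein on a bead and a fluorescent secondary antibody reports how much has bound. The signal therefore depends on the condition of the protein as well as on the serum.

That becomes a concern when one batch sits in the fridge for weeks or months. Less stable antigens, notably biotinylated ones on avidin, can then give higher or lower signals, and such projects should freeze single-use aliquots at −80°C right after coupling.

Your beads will be two days old when you finish, and both plates run on the same day. That is well inside the usual working allowance of a month at 4°C, and there is no meaningful difference in bead age between the plates. The fridge is fine.

Leave the tubes in their foil, resuspend them thoroughly tomorrow, and make one pooled mix for both plates. Include blanks and the same control serum on each, aim to read at least 30 beads per region per well, and compare the results as you normally would.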